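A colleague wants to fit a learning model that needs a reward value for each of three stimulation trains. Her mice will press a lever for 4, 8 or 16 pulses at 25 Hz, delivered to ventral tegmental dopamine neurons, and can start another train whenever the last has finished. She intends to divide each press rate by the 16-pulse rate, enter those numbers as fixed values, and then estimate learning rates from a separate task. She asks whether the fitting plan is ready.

The calibration needs changing before the fit. On this schedule mice press about equally for all three trains, so the model would be told that they are worth about the same, and its learning rates could absorb the error. Yet when presses earn nothing for 1 s after each train ends, 16 pulses sustains high pressing, 8 sustains less, and 4 drops to floor.

She should stabilize responding as planned and then introduce that lockout. Because findings vary across laboratories, she should give the same mice 4 and 16 pulses with and without it, in counterbalanced order. The measure is press rate outside stimulation, since the schedule limits trains earned. A difference that emerges or grows with the lockout shows that her original calibration concealed it.

Random ratios averaging 5–10 presses also deserve a pilot. They separate frequencies in rats, although their usefulness for train duration isn't established.

My recommendation is to drop the fixed values from the original schedule and order the model's rewards using a lockout near 1 s, refined by her pilot.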